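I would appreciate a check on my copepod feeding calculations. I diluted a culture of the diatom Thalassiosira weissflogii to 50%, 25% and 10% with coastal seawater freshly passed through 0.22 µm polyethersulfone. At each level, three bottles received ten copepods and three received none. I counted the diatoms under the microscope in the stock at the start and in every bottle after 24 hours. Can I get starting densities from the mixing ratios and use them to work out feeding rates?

Yes, use the stock count multiplied by each mixing fraction. Filtered diluent needs an extra term when you count natural prokaryotes, because about a tenth of them, especially the smallest, pass a 0.22 µm membrane. You are counting diatoms around ten micrometres across, which an intact filter retains. Any bacteria in the diluent will not enter your counts.

Set C₀ to 0.50, 0.25 or 0.10 times the stock density. For each level, calculate growth in the bottles without copepods as k = ln(Cₜ/C₀)/t, and average the replicates. For each bottle with copepods, calculate the grazing coefficient as g = k − ln(Cₜ/C₀)/t, using that bottle's final density.

Clearance per animal is F = gV/n, where V is bottle volume and n is the number of copepods. Mean food density is (Cₜ − C₀)/ln(Cₜ/C₀), or simply C₀ if the density did not change. Multiply this by F to obtain the diatoms eaten per copepod per day.

Finally, plot ingestion against mean food density, showing the spread among replicates.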